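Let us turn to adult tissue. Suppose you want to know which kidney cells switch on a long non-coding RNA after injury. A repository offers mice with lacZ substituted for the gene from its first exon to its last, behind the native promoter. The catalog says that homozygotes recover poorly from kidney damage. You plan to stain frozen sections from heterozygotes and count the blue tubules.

What does poor recovery tell you about staining? It tells you nothing, because removing an RNA does not require lacZ to work. At Hotair, near-complete replacement yields the phenotype without reporting, even with the promoter present. The faithful reporter starts in exon 2. That is only one locus, so check your own allele's breakpoints and staining record.

Then stain injured heterozygous and wild-type kidneys beside a proven lacZ control. If the control works and injured wild types contain the RNA, blank heterozygotes implicate the allele. Keep it for studying recovery, and locate the RNA by in situ hybridization.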